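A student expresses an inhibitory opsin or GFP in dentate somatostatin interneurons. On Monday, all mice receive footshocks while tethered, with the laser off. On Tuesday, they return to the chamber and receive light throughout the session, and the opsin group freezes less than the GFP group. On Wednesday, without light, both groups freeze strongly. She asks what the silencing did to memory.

**1. When can silencing make an existing memory look as though it never formed?**

This can happen when silencing accompanies the shocks and becomes necessary for retrieval, so laser-off testing misses the memory. One then repeats the silencing, with two minutes off, three on, and two off, in counterbalanced novel and training contexts. Labs report mixed outcomes, so check the effect in any preparation trained that way.

**2. Does that concern apply to her mice?**

It does not. Monday's laser was off, so learning took place with the interneurons working normally. Silencing was never paired with shock, and there is no manipulated training state to restore. Wednesday's freezing also shows that natural cues retrieve the memory.

**3. How should she analyze and report the result?**

She should compare percent freezing between groups across the two test days, treating each mouse as the unit, and make the usual check that light does not simply increase locomotion. If it does not, she can report that silencing reversibly impaired retrieval or expression of contextual fear.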